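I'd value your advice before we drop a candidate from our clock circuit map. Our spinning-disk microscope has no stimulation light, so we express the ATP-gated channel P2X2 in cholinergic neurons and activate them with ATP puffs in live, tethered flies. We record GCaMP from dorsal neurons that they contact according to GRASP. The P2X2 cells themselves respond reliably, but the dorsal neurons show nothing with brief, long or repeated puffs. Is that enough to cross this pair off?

Keep the candidate until you have tested it with inhibitory receptors blocked. Whether you activate neurons with ATP or light, the intact brain can inhibit the pathway enough to erase the downstream calcium signal. Confirming upstream activation cannot exclude this.

Focus on the dendrites at the contact and record your usual puff series. Then switch to saline containing 150 µM picrotoxin and 50 µM CGP54626, wait 15 minutes, and repeat without washing out. Test 300 µM picrotoxin in the same mixture too. Together, the drugs block GABA-A receptors, GABA-B receptors and glutamate-gated chloride channels.

Expect spontaneous transients, even in unconnected cells. Flies lacking the P2X2 driver must therefore receive the same drugs and ATP. Count only puff-locked responses, and compare per-fly averages between groups of roughly 10-20 animals.

The concentrations are borrowed from one optogenetically tested connection, so use a pilot to see which gives readable traces on your rig. A response absent from controls would support a suppressed pathway, possibly an indirect one. Present it with your saline data. If nothing appears, leave the pair marked as undetermined.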